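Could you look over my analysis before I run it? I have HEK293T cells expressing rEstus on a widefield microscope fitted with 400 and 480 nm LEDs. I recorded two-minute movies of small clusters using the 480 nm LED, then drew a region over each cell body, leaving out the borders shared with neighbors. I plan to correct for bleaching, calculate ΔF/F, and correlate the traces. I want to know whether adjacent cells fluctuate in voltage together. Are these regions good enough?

Yes, keep them. Cell-body regions cause trouble when F480/F400 is converted to millivolts, because internal sensor can be nearly invisible at 480 nm yet bright at 400 nm, making cells read too depolarized. That calculation calls for membrane pixels only. Your movies use 480 nm alone to follow relative changes, so there is no 400 nm denominator to inflate, and you have already excluded neighboring membranes. Drop the first second or so while photoswitching settles, subtract background, correct for bleaching, and correlate the ΔF/F traces as planned.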